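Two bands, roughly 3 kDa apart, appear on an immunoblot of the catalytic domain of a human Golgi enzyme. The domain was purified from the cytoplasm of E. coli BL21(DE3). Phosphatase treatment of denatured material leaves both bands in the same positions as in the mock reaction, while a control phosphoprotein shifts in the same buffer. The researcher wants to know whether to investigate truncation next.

Migration reflects the polypeptide and its attachments. If phosphate creates a gap, removing it should therefore close that gap. This inference can fail when N-glycans obscure the shift or shelter the phosphate, which is why glycoproteins need phosphatase tested after PNGase F.

However, BL21(DE3) does not N-glycosylate proteins. It follows that PNGase F has nothing to remove, and the ordinary reading holds: phosphorylation is unlikely to explain this doublet. The researcher should go on to test truncation, using intact mass measurement or antibodies against each end.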